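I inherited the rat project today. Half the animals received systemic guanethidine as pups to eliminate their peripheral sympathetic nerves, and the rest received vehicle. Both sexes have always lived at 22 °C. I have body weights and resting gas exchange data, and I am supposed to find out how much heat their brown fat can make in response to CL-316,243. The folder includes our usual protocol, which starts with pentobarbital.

Guanethidine will have reached the nerves to the heart and vessels too, and that changes my plan. CL gets around missing nerves in fat, but the heart and lungs still have to supply the extra oxygen. Pentobarbital depresses both, and these rats may be unable to compensate. I could mistake poor delivery for poor fat, even with identical doses in both groups. The evidence is thin, comes from mice, and does not establish the mechanism, but it is enough for me to record awake and test the tissue separately.

I need a pilot first, because my starting values are mouse settings. In particular, 33 °C may be too warm for rats, so I will find a temperature that minimizes cold defense without heat stress.

I will weigh each rat, cage it alone, and record about 90 minutes of acclimation. A saline injection will show me its handling response. After a fixed settling interval, I will give CL subcutaneously, piloting 1 mg/kg, and record for three hours. My outcome is mean expenditure over a shared window, provisionally 40–180 minutes and clear of injection spikes, minus the settled baseline. I will fit `induced expenditure ~ treatment * sex + body mass`, compare within sexes, and inspect activity.

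Then I will digest fresh brown fat with collagenase and read steady oxygen consumption at baseline and after CL (1.25 µM), oligomycin (1 µM), and FCCP (10 µM), in that order. I will pair the treatments, repeat with chambers swapped, and report basal and basal-normalized rates alongside depot mass, UCP1, and respiratory chain proteins. If all those are normal, any deficit probably lies elsewhere.

I do expect some real difference, since only the controls could recruit brown fat through their nerves at 22 °C. One warm afternoon will not undo that. Excluding recruitment would take new litters reared at thermoneutrality.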